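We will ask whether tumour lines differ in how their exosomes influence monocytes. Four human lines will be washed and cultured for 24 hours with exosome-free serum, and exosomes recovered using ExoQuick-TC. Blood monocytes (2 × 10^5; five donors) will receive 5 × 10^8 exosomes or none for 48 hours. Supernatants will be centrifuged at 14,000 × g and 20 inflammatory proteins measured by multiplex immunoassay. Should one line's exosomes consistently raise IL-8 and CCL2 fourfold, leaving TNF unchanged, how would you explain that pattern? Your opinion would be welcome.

Let's start with what the antibodies see, which is IL-8 and CCL2 regardless of who made them. Many tumour lines secrete both with little TNF, ExoQuick brings down some soluble protein, and 14,000 × g won't clear it. So even unresponsive monocytes could give us this shape of result.

Could they give us its size? Roughly, our dose might represent a millilitre or less of conditioned medium. At 1–50 ng/mL chemokine and a few percent carryover, we would add tens of picograms to about a nanogram. Our monocytes typically release nanograms to tens of nanograms of IL-8 over 48 hours, and we need three times their baseline added on top. Carryover would usually fall short, although CCL2 could be more vulnerable if its baseline is low. It would also add a fixed amount for every donor, whereas a consistent fourfold rise across differing baselines points to induction.

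Next, we shouldn't read too much into flat TNF. It peaks within hours and then declines, so we could miss a modest early pulse. A strong endotoxin-like response would probably leave IL-6 raised on our panel.

Our likeliest explanation is therefore that this line's exosome preparation induces a chemokine-dominated monocyte response, suited to recruiting neutrophils and more monocytes. We can confirm the source by assaying the same dose incubated without monocytes, and sample TNF at 4–6 hours. Before crediting the vesicles themselves rather than co-precipitated stimulants, we would want the activity to follow them through size-exclusion purification.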